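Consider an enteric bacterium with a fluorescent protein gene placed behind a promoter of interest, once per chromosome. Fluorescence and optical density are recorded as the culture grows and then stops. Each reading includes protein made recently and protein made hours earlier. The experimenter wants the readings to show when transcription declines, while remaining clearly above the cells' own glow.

With synthesis rate s, maturation constant m and removal constant k, steady fluorescence is proportional to (s/k) × m/(m + k). A degradation tag raises k, quickening the response but shrinking both factors. Plasmids compensate through large s. At single copy, even the intermediate AAV tag can leave only background, despite a strong promoter.

Therefore start with slower ASV, especially on tag-sensitive mNeonGreen, where it already gives a half-life of roughly an hour. Results vary between labs, so arrest translation and time the halving of your background-corrected, density-normalized signal relative to an untagged control.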